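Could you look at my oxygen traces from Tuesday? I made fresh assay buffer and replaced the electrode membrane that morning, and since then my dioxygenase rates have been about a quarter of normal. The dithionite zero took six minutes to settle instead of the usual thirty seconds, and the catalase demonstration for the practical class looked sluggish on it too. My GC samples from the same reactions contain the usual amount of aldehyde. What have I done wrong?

Your electrode is almost certainly responding too slowly, most likely because of how the new membrane went on. I don't have the traces here, but a six-minute zero and sluggish catalase both point that way, and the normal aldehyde yield suggests the enzyme and buffer are fine.

The usual culprits are a doubled membrane, a trapped bubble, or a slack fit leaving too much electrolyte over the cathode. Also check that the replacement is the same material and thickness as before. Take it apart, rinse it, add fresh electrolyte (typically half-saturated KCl), and fit one smooth, taut layer with a sound O-ring and a single paper spacer if your model uses one.

Let it polarise until stable, then repeat the dithionite test with the stirrer running. You want your usual thirty seconds back. If it is still slow, clean the electrodes as the manufacturer directs and try membrane from another pack, then borrow another electrode if necessary. Rinse out the dithionite thoroughly and recalibrate with air-saturated buffer at assay temperature.

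Repeat the rate measurements made since Tuesday, because the lag distorts the curves and multiplying by four won't correct them. You can keep the GC results. Timing the zero after every membrane change will catch this before it costs you samples.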